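Dear student,

A hasty reader of an oxygenase assay takes the compound in the tube for the compound the enzyme made. But the customary excess of iron can replace an endoperoxide with an isomer of identical mass, probably by splitting its oxygen–oxygen bond. The enzyme then gets the wrong job description. A step included to help can quietly remake the thing being studied, which brings me to your plan.

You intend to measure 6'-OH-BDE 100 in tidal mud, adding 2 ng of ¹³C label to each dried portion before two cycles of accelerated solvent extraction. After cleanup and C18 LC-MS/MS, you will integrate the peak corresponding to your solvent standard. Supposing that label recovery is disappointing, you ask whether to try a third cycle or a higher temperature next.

Both proposals assume that the missing material is still in the mud. Yet your extraction, like the iron, is a helper that also promotes change. It enhances conversion of native and labeled compound into an unidentified OH-pentaBDE, which elutes a little earlier. You would score that portion as lost even though it reached the detector, and harsher extraction might convert more.

The enzymologist can leave out the supplement. You need your extraction, so try reprocessing first. Overlay an extracted matrix spike and a solvent standard to find the product. Widen the window to cover both peaks, positioning it from the labeled channel in every injection, because mud shifts retention. Admit native peaks only when they coelute with the labeled ones and show the confirmation transition. Recovery may remain modest, so check accuracy with native spikes. Throughout, including for standards and blanks, add parent and product areas in each channel before working out the ratio or recovery.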